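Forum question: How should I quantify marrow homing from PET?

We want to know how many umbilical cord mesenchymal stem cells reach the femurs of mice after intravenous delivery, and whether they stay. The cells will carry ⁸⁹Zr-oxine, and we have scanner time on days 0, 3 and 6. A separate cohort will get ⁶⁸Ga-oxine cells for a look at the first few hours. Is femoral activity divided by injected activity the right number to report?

Best answer: Give your main groups a chelator throughout imaging, and keep unchelated groups for comparison. Radiometal escapes from labeled cells, and free ⁸⁹Zr builds up in bone within days, so your ratio would exaggerate both arrival and persistence.

For zirconium, inject deferoxamine intramuscularly at 50 mg/kg, half an hour before the cells and three times a day afterward. It achieves little in the first four hours but removes nearly all the false bone signal by around day 3. For gallium, use deferiprone at 26 mg/kg by gavage, which is the better choice for that metal, although some free gallium remains.

Whether days of chelator harm MSCs or strip their label is unsettled. Beforehand, culture labeled cells for six days with and without deferoxamine, measuring viability and the activity in cells and medium. If viability or retention drops, try a lower exposure or rely on qPCR for tissue cell numbers. Pilot the gallium cohort with and without deferiprone too.

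Then report femoral uptake from the chelated mice, confirmed by donor-specific qPCR on flushed marrow.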